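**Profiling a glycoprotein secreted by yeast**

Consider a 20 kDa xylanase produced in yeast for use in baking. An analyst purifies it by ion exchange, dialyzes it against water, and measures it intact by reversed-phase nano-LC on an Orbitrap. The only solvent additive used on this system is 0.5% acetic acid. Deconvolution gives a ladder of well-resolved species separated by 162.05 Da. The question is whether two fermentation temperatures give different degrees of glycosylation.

Before interpreting a mass ladder, compare its spacing with what the solvents could contribute. Methods that use trifluoroacetic acid can generate noncovalent adducts 113.993 Da apart, and these may need mild collision-cell activation or a complete change of acid. This enzyme was prepared without that reagent and separated in acetic acid. Its ladder also has the spacing of a hexose, as expected from yeast mannosylation. The conventional reading is therefore correct, and the acquisition needs no alteration.

Average the scans over the full elution profile, since glycoforms can elute at slightly different times. Subtract the calculated polypeptide mass from each deconvoluted mass, and fit the remainder to a plausible glycan composition. For each species, multiply its hexose count h by its intensity I. The mean hexose count is then Σ(h × I)/ΣI.

Calculate this value for independent fermentations at each temperature, and compare the distributions as well as their means. The result describes the whole molecule and does not reveal which sites carry the sugars.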